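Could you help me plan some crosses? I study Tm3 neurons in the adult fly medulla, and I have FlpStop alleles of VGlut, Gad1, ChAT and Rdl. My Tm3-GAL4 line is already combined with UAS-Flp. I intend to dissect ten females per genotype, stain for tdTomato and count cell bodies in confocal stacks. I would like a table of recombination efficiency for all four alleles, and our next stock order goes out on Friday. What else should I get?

Order nSyb-GAL4 and an independent UAS-GFP on Friday, because two of your four alleles will probably give no red Tm3 cells even if the stocks are perfect. Although the tdTomato has its own UAS, it lies within an endogenous gene, and a cell that shuts down that gene appears able to shut down the reporter too. A simple count could therefore badly understate recombination.

First, confirm which host genes Tm3 expresses, using transcript data or staining. Tm3 is cholinergic, so expect ChAT to be on and Gad1 and VGlut to be off. Look up Rdl separately, since receiving GABA does not require making it.

Second, put your predictions in the table before dissecting. ChAT and Rdl should label most cells, with about 70–95% being typical of a working pairing. VGlut and Gad1 should label few or none. That is how these alleles behave in Mi1, another cholinergic medulla neuron.

Third, include UAS-GFP in every cross. In each brain, divide the number of cells that are both red and green by the number that are green. Head the column "labelled fraction", since it gives only a minimum for inversion.

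Fourth, cross VGlut and Gad1 to nSyb-GAL4 with UAS-Flp from the start, and add any other allele that turns out dark. Each should give its own reproducible pattern, so do not expect the whole brain to glow.

Fifth, stain a Tm3 cross that labels well, most likely ChAT, in the same batch. If it fails, examine your driver, Flp and staining. If an allele fails with nSyb-GAL4, examine that stock and cross. If both controls work, a zero in Tm3 is real and belongs in the table.

These predictions are extrapolated from two dark loci in one cell type, and silencing is unproven. To learn whether dark Tm3 cells have recombined, sort them by GFP and use orientation-specific PCR.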